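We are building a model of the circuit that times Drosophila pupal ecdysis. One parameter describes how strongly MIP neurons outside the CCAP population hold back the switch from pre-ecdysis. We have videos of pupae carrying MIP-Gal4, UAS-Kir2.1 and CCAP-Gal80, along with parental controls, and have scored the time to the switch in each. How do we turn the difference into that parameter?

Start with what produces each time. A cell makes Kir2.1 whenever its Gal80 is insufficient for its Gal4, whatever the promoters are called. CCAP-Gal80 leaves MIP-Gal4 partly active in the CCAP neurons of abdominal neuromeres 1–4, and silencing those neurons delays ecdysis. As a first approximation:

Observed shift = shift from silencing the targets + delay from leakage.

Leakage could therefore shrink an acceleration and make your parameter too small. This delay has not been measured, so minimize it experimentally before fitting.

1. Rebuild the genotype with Pburs-Gal80 or Burs-Gal80. The same cells express bursicon, and these lines suppress MIP-Gal4 there.
2. Because that ranking rests on qualitative larval staining, verify it at pupal ecdysis with UAS-mCD8-GFP. Spared cells should be CCAP-positive and GFP-negative, while targets retain GFP.
3. Inspect neuromeres 8–9, whose CCAP/MIP cells lack bursicon. Either count them as silenced in the model, or add CCAP-Gal80 and validate that untested pairing.
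4. Time each Gal80 genotype, animals without Gal80, and parental controls.

Fit the shift from the genotype whose staining matches your model's assumptions.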